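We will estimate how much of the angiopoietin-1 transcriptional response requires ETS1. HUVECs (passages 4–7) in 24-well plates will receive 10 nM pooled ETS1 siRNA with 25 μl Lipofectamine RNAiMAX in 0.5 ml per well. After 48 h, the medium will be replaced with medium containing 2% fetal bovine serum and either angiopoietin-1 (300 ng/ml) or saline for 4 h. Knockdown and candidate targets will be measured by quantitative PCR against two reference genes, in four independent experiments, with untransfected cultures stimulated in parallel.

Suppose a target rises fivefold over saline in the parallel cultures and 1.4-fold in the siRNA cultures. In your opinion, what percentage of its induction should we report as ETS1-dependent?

I can start with the arithmetic: induction above baseline falls from 4 to 0.4, which is a 90% loss. To assign that loss to ETS1, though, I need the transfection itself to leave the response largely intact, because the comparison cultures receive neither lipid nor siRNA.

Could lipid stress really remove most of a fivefold induction? At an ordinary dose I would doubt it, but a 24-well culture normally gets roughly 1 to 1.5 μl of RNAiMAX. The stated 25 μl is around twenty times that, or 5% of the medium, and it stays on sensitive primary endothelial cells for 48 hours. I would expect extensive rounding, detachment and death, with badly stressed survivors. Such cells could easily lose Tie2 signalling and its transcriptional response regardless of ETS1, and the loss of cell contacts would itself alter how they respond to angiopoietin-1. Stress could also raise the target's baseline and so shrink its fold change. This artefact is plausibly as large as the entire effect.

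I don't think the planned checks would resolve it. Two reference genes correct for RNA input but cannot establish that the cells remain responsive, and low ETS1 mRNA would not show that its loss caused the blunting.

So I would report no percentage as ETS1-dependent from this design, since the 1.4-fold response is likely to be heavily affected by lipid toxicity. I would first check whether 25 μl was meant to be the volume of diluted reagent. Then I would titrate around 0.5 to 1.5 μl per well and compare ETS1 siRNA with non-targeting siRNA at matched lipid and RNA doses, each with saline and angiopoietin-1. If healthy control-transfected cells still rise fivefold and knockdown cells rise 1.4-fold, about 90% would be justified, ideally confirmed with an independent siRNA or rescue.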